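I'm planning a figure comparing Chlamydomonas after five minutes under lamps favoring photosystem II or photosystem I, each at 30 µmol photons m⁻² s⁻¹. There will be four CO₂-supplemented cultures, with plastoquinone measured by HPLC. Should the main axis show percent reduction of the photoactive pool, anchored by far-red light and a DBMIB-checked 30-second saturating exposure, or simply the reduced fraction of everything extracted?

Your first option borrows its denominator from a much briefer experiment. That works only while the boundary between active and idle material holds still. If molecules cross it gradually, the numerator comes to include some that the denominator never counted.

Plastoquinol probably does cross, by exchange with stored plastoquinone. Your photosystem II bar is liable to stand well above 100%, and readers would either suspect a failed control or take it for an impossible thylakoid state. The other bar could be affected too, even if it looks reasonable.

Choose the second axis. Thirty saturating seconds do not mark the limit of reduction in these cells, whatever the DBMIB check says. They reduce about half the plastoquinone, but five minutes of light favoring photosystem II can reduce about two-thirds, even at your modest intensity.

Plot each untreated plastoquinol signal divided by that of its partner aliquot given 5 mM NaBH₄. Draw the two references as horizontal lines, and put spectra, intensity and duration in the legend. The normalized values can occupy a second panel, labelled as an index, with an axis extending past 100%.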